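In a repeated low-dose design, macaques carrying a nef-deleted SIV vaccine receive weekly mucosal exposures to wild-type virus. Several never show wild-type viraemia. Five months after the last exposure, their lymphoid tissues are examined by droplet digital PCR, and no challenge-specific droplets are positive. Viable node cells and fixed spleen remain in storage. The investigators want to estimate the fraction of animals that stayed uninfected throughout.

The usual estimate divides PCR-negative animals by all animals, which wrongly assumes that every past infection leaves detectable genomes. Even digital PCR cannot count templates that have been cleared.

Let N animals comprise V overt infections, C controlled or cleared infections missed by PCR, and U animals never infected. The usual estimate is (C + U)/N, which is too high by C/N.

Separating C from U requires a lasting trace that vaccination cannot produce. Infected cells make Nef, which may linger and can prime longer-lived memory. Therefore, stimulate node T cells with challenge-only Nef peptides, subtract unstimulated background, and stain spleen for wild-type Nef. This reasoning requires an unrepaired vaccine deletion.

Let T count aviraemic animals reproducibly positive by either test, and I those left indeterminate. Report V, T, I and the wholly negative remainder separately, labelling T as probable controlled or cleared infection. The fraction with no evidence of infection is then (N − V − T − I)/N.

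This need not equal U/N, because sensitivity and specificity are unknown. Check both using known infected animals and unchallenged vaccinees.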